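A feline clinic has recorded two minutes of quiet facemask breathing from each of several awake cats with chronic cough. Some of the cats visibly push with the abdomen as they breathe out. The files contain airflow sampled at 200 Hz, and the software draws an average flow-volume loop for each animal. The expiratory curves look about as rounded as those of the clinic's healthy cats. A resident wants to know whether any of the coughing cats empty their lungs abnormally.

**Question 1. Why do the rounded loops leave the matter open?**

A loop gives space to each part of a breath according to the air it moves. Dogs with severe bronchial collapse can exhale most of a breath quickly and then trickle out the rest for most of expiration. That tail moves so little air that it shrinks into the end of the loop, which may show no scooping. A similar tail in a cat would be equally hidden, so the resident should plot against time.

**Question 2. What should the resident calculate?**

Choose five to ten steady breaths from each raw recording. Check the zero-flow baseline, because drift accumulates over a tail. End expiration at the next sustained inspiration, ignoring brief noisy zero crossings, and call its duration Te.

On a flow-time plot, draw a line at 25% of peak expiratory flow. Measure from the fall below that line after the peak to the end of expiration, and divide by Te. This is the low-flow fraction.

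Next, plot the volume still to be exhaled, V(t), against time and look for an exponential-looking fall. Calculate 100 × ∫V(t)dt / (tidal volume × Te) over expiration. Constant flow gives 50%, and early emptying gives less.

For support, divide peak expiratory by peak inspiratory flow, expecting this pattern to raise the ratio. Report each cat's medians.

**Question 3. How far can the results be trusted?**

A fraction above 0.14 or an area of 31% or less is a provisional flag in dogs, based on thin evidence. Cats need their own limits, checked against blinded bronchoscopy. Inspect borderline or conflicting traces, confirm that the tail repeats, and exclude mask leaks and resting pauses. Keep the loops as secondary plots, since bronchitis can cause scooping. Normal values do not exclude collapse.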